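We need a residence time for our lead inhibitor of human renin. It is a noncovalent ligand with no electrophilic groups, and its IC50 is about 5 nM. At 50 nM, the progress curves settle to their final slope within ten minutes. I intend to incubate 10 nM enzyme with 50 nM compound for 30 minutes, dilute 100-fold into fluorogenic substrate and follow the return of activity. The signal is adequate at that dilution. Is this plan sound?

Yes, go ahead. Progress curves are a poor guide to preincubation when a compound carries a mild electrophile, such as an unsaturated ester, that can bind quickly and then take hours to attach permanently. Those compounds need a comparison of short and overnight preincubations. Your ligand has no electrophile, so there is no such bond to wait for, and 30 minutes comfortably covers the approach to equilibrium you measured.

Hold a vehicle control for the same 30 minutes, dilute both samples as planned and start reading immediately. The inhibitor will drop to 0.5 nM, about a tenth of its IC50, so most of the activity should eventually return.

Fit product against time to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, with vᵢ and vₛ as the initial and final rates. Provided rebinding is slight, k approximates the dissociation rate constant, and 1/k is your residence time. Record until the final slope is well defined, check that the control stays linear throughout, and give the preincubation time in your methods.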